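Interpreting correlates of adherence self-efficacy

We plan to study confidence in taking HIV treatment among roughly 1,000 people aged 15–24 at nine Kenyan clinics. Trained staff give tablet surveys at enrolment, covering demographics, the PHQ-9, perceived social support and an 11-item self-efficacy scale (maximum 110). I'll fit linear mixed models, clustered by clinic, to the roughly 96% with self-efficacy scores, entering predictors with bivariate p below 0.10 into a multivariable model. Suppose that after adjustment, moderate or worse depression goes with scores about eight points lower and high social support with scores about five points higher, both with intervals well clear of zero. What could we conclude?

Each step between the participant and the coefficient can do something besides its intended job. The tablet records answers, but the staff member and clinic setting may also encourage confident, agreeable responses. A uniform inflation would leave the differences intact, while crowding at the maximum of 110 would tend to compress them. A personal tendency to answer positively could improve all three questionnaire scores together, and low mood can colour judgements of both support and ability. This may contribute to the associations, so they should be described as relationships among self-reports, although confidence is itself a perception and is properly measured that way.

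Requiring a self-efficacy score also filters the sample, and those excluded could be younger, more depressed or less supported. However, they number only about 40. Differences in predictors included in the model would not by themselves bias its coefficients, since missingness would have to depend on self-efficacy as well. As a rough illustration, if 150 depressed participants had scores and another 15 did not, those 15 would need to average nearly 90 points above their depressed peers to erase an eight-point gap. That is not credible on this scale. Even a 20-point departure would shift the estimate by under two points.

The modelling steps are similarly mild here. Clinic effects absorb differences in average scores between sites, and nine clinics are adequate for predictors that vary mainly within them. Screening at p below 0.10 can make intervals somewhat optimistic, but it is unlikely to create two such clear associations in nearly 1,000 people.

The reasonable conclusion is that, among young people attending these clinics, moderate or worse depressive symptoms are associated with about eight points lower adherence self-efficacy, and high perceived support with about five points higher, each after adjustment for the other and the retained covariates. Both are plausible targets for intervention studies. Measurement at a single visit does not establish causal direction or show differences in actual adherence or viral suppression.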